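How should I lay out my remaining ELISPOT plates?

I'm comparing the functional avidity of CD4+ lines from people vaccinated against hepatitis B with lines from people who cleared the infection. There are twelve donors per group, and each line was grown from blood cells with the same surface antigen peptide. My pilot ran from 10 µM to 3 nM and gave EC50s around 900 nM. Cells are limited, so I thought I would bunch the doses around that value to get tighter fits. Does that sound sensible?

Best answer: Spend those wells on extending the dilutions to about 10 pM, and compare how far down each line stays positive. Your lines are mixtures of clones, and EC50 mostly tells you about the commonest responders. If a tenth of the cells were a thousand times more sensitive than the rest, the midpoint would fall by only about a fifth. You would see those cells as a few spots persisting at doses you aren't planning to test.

Here is how I would run it.

1. Harvest all lines at the same stage, such as their first doubling, and confirm that they contain similar proportions of peptide-specific cells.
2. Use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM. Add lower doses if your first lines still respond at the end.
3. Begin with duplicate wells of about 30,000 cells and several wells without peptide. Increase the input if a few percent of your top count would be undetectable.
4. Write down the primary readout before seeing the plates. It is the lowest dose giving at least double the background in raw counts. I would also demand about five extra spots and positive wells at the preceding doses. With a background of three spots, you would need eight.
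5. Run a Mann–Whitney test on those endpoints, counting all lines positive at the bottom as ties. Give EC50 as a secondary result and show the actual points, since a fitted sigmoid smooths tails away.
6. Rule out response size. A line making twice as many spots can stay positive at half the dose with identical avidity. Backgrounds should be alike, and the tail should remain when you plot percent of maximum.
7. Repeat a subset. If you have the matching tetramer, titrate it too and note the lowest concentration staining twice as many cells as a control tetramer.

This approach has had little validation, and your peptide may produce no tail. If the full curves turn out parallel, EC50 describes them well.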